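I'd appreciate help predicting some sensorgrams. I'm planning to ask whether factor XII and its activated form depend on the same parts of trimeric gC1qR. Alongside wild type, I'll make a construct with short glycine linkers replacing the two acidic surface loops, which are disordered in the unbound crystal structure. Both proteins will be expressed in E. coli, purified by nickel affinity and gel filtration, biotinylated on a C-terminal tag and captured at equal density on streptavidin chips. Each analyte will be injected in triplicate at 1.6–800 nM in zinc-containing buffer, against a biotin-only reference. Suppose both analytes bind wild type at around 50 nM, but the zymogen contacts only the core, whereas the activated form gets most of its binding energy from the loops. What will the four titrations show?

The first thing I'd consider is whether removing both loops damages the core or the trimer. Disordered surface loops usually contribute little to folding, so this is unlikely provided the linkers span the gaps. Gel filtration will expose a gross assembly defect, and under your supposition the zymogen is itself a folding control, since a badly damaged core should lose that binding too.

Zinc also does more than support the intended interaction. Any His tag left from purification could bind it and bridge to factor XII, and a biotin-only reference would not subtract that signal. To disguise the loss of loop binding, however, this route would need submicromolar affinity and substantial capacity. A weak background at the top concentrations is more likely. If you see appreciable residual binding, an unrelated His-tagged protein on the reference would test it.

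Finally, factor XII can autoactivate on anionic surfaces, which could make your two analytes look alike. A substantial fraction would have to convert during a short injection, while flow continually supplies fresh zymogen. That is unlikely with a clean stock diluted into zinc buffer shortly before use.

I therefore expect three binding titrations and one nearly flat one. On wild type, both analytes should give concentration-dependent responses, with equilibrium occupancy of about 3% at 1.6 nM, half at 50 nM and 94% at 800 nM for simple binding, although their kinetics may differ. The zymogen should give much the same curves on the loop mutant. The activated form should give little or no signal on the mutant, with no saturation. An affinity of 50 nM represents roughly 10 kcal/mol, and losing even half of that moves the KD to around 200 µM, leaving under 1% occupancy at your highest concentration. Report that pairing as no measurable binding up to 800 nM rather than fitting a KD.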